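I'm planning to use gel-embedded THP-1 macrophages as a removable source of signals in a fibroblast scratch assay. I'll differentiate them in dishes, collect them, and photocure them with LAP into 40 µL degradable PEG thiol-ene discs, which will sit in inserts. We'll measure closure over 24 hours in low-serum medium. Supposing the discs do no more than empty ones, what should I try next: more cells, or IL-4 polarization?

Both options assume that the cells come through fabrication in working order. Yours face it after a major change of state, and cells don't necessarily carry their earlier hardiness through such a change. Looking healthy at collection is no guarantee.

Dish-differentiated THP-1 macrophages can die after a PEG cure that leaves monocytes healthy. Radicals are suspected, though detachment or the adhesion ligand might matter. Your discs could thus be nearly empty of living cells, and you'd wrongly decide that macrophages don't influence closure. IL-4 would do nothing for dead cells, and loading more could just add debris.

Try changing the order first. Encapsulate suspension monocytes at 5 million/mL, then culture each disc for 72 hours in RPMI with 10% serum and 200 nM PMA. Wash at least twice, and treat the empty discs identically, since residual PMA could affect fibroblasts. The problem doesn't appear in every lab, so compare both orders by live/dead staining on days 1, 3 and 7, and confirm CD11b and CD68 before repeating the scratch assay.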